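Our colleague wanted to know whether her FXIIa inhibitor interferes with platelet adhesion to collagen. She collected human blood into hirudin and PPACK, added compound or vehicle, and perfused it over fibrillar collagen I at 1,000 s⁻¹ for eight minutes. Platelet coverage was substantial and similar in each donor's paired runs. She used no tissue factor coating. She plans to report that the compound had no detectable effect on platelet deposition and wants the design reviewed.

Collagen alone can understate an FXIIa inhibitor when the endpoint is fibrin in briefly perfused, recalcified blood. That surface makes little fibrin, while an immobilised tissue factor coating can provide a larger signal that is still partly FXIIa-dependent. Experience varies among laboratories, so she should verify that with corn trypsin inhibitor if she later studies coagulation.

Here, hirudin and PPACK block thrombin, and the endpoint is platelet deposition. Fibrin formation has been deliberately switched off, so tissue factor would offer no useful extra signal. Collagen already gives ample platelet coverage against which to see a reduction. Her design suits her question.

She should proceed with the paired analysis, subtracting compound coverage from vehicle coverage for each donor and reporting the mean difference, its confidence interval and the vehicle baseline. The interval will show how large an impairment she can exclude. Her conclusion can stand, with the tested concentration and the anticoagulants stated beside it.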